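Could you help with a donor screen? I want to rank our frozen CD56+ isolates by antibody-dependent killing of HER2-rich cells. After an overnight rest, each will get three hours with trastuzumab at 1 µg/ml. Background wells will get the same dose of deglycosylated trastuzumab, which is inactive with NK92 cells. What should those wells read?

Your zero was established in one system and is being carried into another. Things that are nominally off can keep enough activity to show under more favourable conditions. In fly larvae, for unknown reasons, one nerve glows despite a repressor meant to keep it dark.

Donor cells respond to far less stimulus than NK92, so expect those wells to exceed natural killing, possibly through many weak Fc contacts. Subtracting them would understate your donors' responses and might reorder them.

With primary cells, deglycosylation shifts the curve only about 200-fold, leaving up to roughly 40% of the parent's lysis at your dose. Subtract each donor's antibody-free wells instead. Titrate both antibodies tenfold from 0.0001 to 1,000 ng/ml, and call the deglycosylated one silent only where it matches that baseline.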